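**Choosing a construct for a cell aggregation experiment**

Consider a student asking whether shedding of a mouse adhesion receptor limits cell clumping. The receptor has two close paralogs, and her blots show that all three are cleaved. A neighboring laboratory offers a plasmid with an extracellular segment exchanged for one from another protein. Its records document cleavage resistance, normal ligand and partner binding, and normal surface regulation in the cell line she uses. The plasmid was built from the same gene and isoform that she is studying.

A borrowed design needs rethinking when it was validated on one receptor and is being applied to another. Relatives may be cut in different places or depend on different regions for partner contacts. For example, the Frazzled domain exchange that protects fly Robo1 fails to protect Robo3 in cultured cells, and it also removes detectable binding to RPTP69d, which promotes Robo3 surface presentation. Such a case calls for mapping the cut and screening new variants.

Here, the plasmid encodes the student's own receptor, and its relevant properties have been established in her cell line. The existence of paralogs does not weaken that evidence, and a new mapping project is unnecessary.

She should accept the plasmid and confirm its sequence. She should then express wild-type and resistant receptors at similar levels, include an empty-vector control, and run a routine blot of lysates and medium. Starting from equally dense single-cell suspensions, she can measure aggregation over a fixed interval in independent replicates. A reproducible difference can reasonably be read as an effect of reduced shedding.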